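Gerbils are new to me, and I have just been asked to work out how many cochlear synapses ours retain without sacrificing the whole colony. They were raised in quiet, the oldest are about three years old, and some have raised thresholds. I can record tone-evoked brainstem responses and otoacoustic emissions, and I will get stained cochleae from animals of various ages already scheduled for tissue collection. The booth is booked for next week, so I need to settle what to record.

Above all, I must get a well-averaged wave 1 at 60 dB SPL. I would otherwise have relied on 80 to minimize outer hair cell effects, but in mice with widespread synapse loss, the softer tone predicts counts better despite mixed thresholds. It also roughly equals the best envelope following response, so building that test can wait.

Whether this carries over to gerbils is an open question, and mouse coefficients certainly cannot be assumed. I'll therefore record 70 and 80 as well, treating each amplitude as its own predictor. I don't expect a growth slope to add anything. The animals with the worst hearing go first, and faint peaks get more sweeps before I turn up the sound.

Once the tissue is counted, I'll fit synapses per inner hair cell = b0 + b1 × amplitude, matching places with the gerbil frequency map. Repeated ten-fold cross-validation by animal, with the level picked inside each training set, will show whether I beat an intercept alone and emissions alone. I'll also check whether the errors drift with threshold.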